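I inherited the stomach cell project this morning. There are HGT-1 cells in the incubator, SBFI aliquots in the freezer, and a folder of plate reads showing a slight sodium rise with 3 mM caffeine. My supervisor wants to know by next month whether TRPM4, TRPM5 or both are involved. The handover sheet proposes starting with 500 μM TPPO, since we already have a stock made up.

What would that plate tell me? At this dose, TPPO alone pushes the HGT-1 signal up about as far as caffeine does, so I should expect a doubled response from the pair. I could wrongly dismiss TRPM5, although knocking it down takes away most of caffeine's effect. Nicotine would mislead me the other way by lowering resting sodium. For TRPM4, 9-phenanthrol overlaps SBFI's spectrum and washes out poorly.

So I need knockdown first. I will silence each channel separately, include mock and non-targeting groups, and check transcripts by qPCR. Roughly halving them should suffice. Every group gets vehicle and caffeine. The rise is only about 4%, so I need six wells per condition and at least four independent runs.

From the 30-minute ratios, I will take R(caffeine)/R(vehicle) − 1 as the response, then 1 − response(knockdown)/response(control) as inhibition. A repeatable loss will support involvement.

Lower TPPO doses might behave better, since the warning rests on one high concentration. I can titrate it alone and drop it if every dose shifts my baseline.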